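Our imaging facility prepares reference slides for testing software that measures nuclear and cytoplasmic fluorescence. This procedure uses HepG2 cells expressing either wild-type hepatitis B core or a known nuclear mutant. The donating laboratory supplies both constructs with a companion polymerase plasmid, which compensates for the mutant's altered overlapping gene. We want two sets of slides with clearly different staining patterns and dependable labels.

1. Begin with 120 ng polymerase plasmid per 1,200 ng core plasmid, comfortably under one-fifth. Equal amounts could blur the contrast, because polymerase favors cytoplasmic core.
2. Pilot 0, 60 and 120 ng, equalizing DNA with empty vector, and choose a dose that preserves nuclear staining. The guideline comes from Huh7 cells and may not transfer.
3. Inspect wild type before labeling it cytoplasmic. It can be nuclear soon after transfection or when scarce.
4. Prepare both sets with the same doses, timing and antibody, and verify similar expression by immunoblot, so differences reflect the mutation.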